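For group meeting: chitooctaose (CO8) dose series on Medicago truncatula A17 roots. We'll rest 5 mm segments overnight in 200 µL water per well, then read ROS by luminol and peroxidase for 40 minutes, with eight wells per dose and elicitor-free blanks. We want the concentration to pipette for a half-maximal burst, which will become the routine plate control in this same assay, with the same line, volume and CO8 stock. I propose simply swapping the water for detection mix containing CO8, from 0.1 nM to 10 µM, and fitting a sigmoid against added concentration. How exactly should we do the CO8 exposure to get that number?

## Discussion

The main question is whether the roots change the dose they are given. Plant roots release chitinases, and cut segments resting overnight can condition their water with enzymes that shorten CO8 into fragments with weaker ROS activity. Spiking CO8 into that water could therefore shift the curve. The proposed swap, however, discards most of the accumulated soluble enzyme, together with leaked compounds that might interfere with luminol.

Enzymes held in the cell wall will remain, and binding or cleavage could still lower the free CO8 during the read, especially at low doses. That would matter for estimating receptor affinity or comparing genotypes. Here the target is the concentration to pipette in the same assay, with the same line, volume and stock. Any reproducible loss is already part of that number, so there is no reason to replenish CO8 or add inhibitors.

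The segments also produce ROS in response to wounding and handling. The overnight rest lets the cutting response subside, while the blanks capture the disturbance of the swap. Variation between segments is likely to be the largest source of noise, but eight wells per dose is reasonable, and five orders of magnitude should cover the transition.

The exposure can very likely go ahead as proposed. Prepare the dilutions in detection mix, in half-log steps from 0.1 nM to 10 µM. Gently remove the overnight water, add the same fixed volume of mix to every well with a multichannel pipette, and start reading immediately, since the burst begins within minutes. Subtract the blanks, integrate the signal over 40 minutes and fit a four-parameter sigmoid against log added concentration. The fitted midpoint is the concentration to use for the routine plate control.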